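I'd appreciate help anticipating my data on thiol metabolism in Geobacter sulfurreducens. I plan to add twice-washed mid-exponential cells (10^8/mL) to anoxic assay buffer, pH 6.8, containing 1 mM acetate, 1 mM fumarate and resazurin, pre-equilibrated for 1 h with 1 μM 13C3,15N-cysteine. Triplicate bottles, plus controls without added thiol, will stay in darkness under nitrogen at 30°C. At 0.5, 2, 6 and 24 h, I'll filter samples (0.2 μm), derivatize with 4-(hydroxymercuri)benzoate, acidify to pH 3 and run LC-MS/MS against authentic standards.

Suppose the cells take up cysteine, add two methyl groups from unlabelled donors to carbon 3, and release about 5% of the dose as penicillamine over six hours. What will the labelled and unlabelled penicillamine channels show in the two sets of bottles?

Let's follow the atoms first. Methylating carbon 3 keeps all three labelled carbons and the nitrogen, so we get penicillamine four mass units heavier. Five percent of 1 μM is 50 nM.

Our derivatization method was built for natural-abundance thiols and assumes that each has its own mass window. Here two coeluting forms sit four units apart, and mercury's isotopes span that gap. In negative mode, unlabelled adduct with mercury-202 and labelled adduct with mercury-198 both appear at m/z 470. On precursor mass alone, we would see false unlabelled signal at roughly a third of the labelled signal.

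However, we also select a fragment. Mercury-bearing thiolate fragments that shed the amino acid skeleton appear at 355 and 351 respectively, which separates the two. We should use 470 to 355 and 474 to 355, confirming the selectivity with labelled cysteine's equivalent transitions.

We therefore expect labelled penicillamine in the dosed bottles to rise to about 50 nM at six hours, with essentially none in the controls. The unlabelled channel should show only what cells make from their own cysteine, which may appear in both sets and need not be equal. The unlabelled methyl donors won't move the product into that channel, and the 24-hour level can't be extrapolated.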